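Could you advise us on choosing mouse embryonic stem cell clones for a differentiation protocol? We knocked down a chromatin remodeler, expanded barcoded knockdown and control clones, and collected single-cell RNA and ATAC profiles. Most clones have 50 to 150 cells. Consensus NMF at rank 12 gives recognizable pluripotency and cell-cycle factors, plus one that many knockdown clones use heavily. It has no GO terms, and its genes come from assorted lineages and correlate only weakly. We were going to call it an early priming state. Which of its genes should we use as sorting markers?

Before choosing markers, find out whether there is a shared population to sort. Cells that each derepress different genes can load on the same NMF factor, and a marker would then capture only a fraction of them. Deleting the factor could equally hide a real increase in heterogeneity.

Start with a joint fit of control and knockdown cells, with each cell's usages summing to one. Confirm that the factor increases with knockdown and that baseline identity sits in another factor.

Next, select each factor's top 20 genes and the top 5% of its nonzero-usage cells. Sample up to 100 cells 200 times, recording median pairwise Pearson correlations between cells and between genes. Your cell-cycle factor shows what coherence looks like. Repeat the gene correlations across equally sampled usage bins, because a variability axis remains incoherent even at peak usage.

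For each clone with 20 or more cells, calculate dispersion as the median distance to its centroid in 30 principal components. Take the Spearman correlation between dispersion and median usage.

Give the most care to the null, since these numbers mean little alone. Take 1,500 variable genes plus the factor's top 50, permute each independently across cells, and refit at rank 12 on 30 shuffles. Recompute each null factor's cell similarity and correlation with your observed dispersion. Use P = (1 + null values at least as extreme)/(1 + null factors), testing for lower similarity and a stronger positive correlation. Check that the associations survive depth matching and hold among knockdown clones alone.

For independent support, correlate each factor's clone-level usage with median ATAC peak entropy across cells at well-detected regulatory peaks. Look for a positive association particular to this factor. In a second line, look for the same behavior even if the genes change.

This interpretation rests on one regulator in pancreatic cancer lines, so it may not hold in stem cells. If your tests agree, report a signature-poor axis of transcriptional variability and drop the sorting plan. Call the factor technical if it follows quality, and unresolved otherwise.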